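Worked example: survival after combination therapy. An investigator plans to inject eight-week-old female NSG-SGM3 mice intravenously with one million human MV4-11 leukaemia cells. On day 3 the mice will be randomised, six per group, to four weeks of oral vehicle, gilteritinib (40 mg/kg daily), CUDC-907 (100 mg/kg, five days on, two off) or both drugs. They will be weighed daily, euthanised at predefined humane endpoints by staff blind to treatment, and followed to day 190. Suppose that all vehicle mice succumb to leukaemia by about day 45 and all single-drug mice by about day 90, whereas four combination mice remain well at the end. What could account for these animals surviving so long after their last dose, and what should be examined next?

Dosing ends at about day 31, so the survivors have gone roughly 160 days without treatment. One million cells kill untreated mice within 45 days. Assuming a rough doubling time of two to three days, even one freely growing cell would need only another 40–60 days to make up that starting number. A modest reduction in burden followed by normal regrowth therefore fits poorly.

Immune rejection could in principle remove residual human cells, since scid mice can become leaky with age. However, NSG-SGM3 mice also lack the common cytokine receptor gamma chain, which abolishes functional NK cells and makes lymphocyte recovery very unlikely. Their human cytokine transgenes do not repair these defects. Rejection would require effective immunity to emerge in four of six animals, which is implausible.

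Failed engraftment is another possibility, because treatment starts before disease is demonstrated. Yet all eighteen mice in the other groups developed fatal leukaemia, and allocation followed injection. Four failed grafts falling in one group by chance is very unlikely. The early start does limit the conclusion to low-burden disease.

The likeliest explanation is that the combination eliminated the leukaemia-initiating cells, or reduced them to a remnant unable to regrow during follow-up. This is plausible in FLT3-ITD-dependent MV4-11 cells, with gilteritinib inhibiting FLT3 and CUDC-907 weakening survival pathways through HDAC and PI3K inhibition, although survival alone does not establish synergy.

The next step is to examine marrow, spleen, blood and the central nervous system for residual disease, using human CD45/CD33 staining and sensitive human-specific or FLT3-ITD PCR. Transplanting marrow into fresh recipients would test for remaining leukaemia-initiating cells, and negative results throughout would support cure in this model. The two combination deaths should be classified as relapse or toxicity, and the regimen then tested against established disease and patient-derived grafts.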